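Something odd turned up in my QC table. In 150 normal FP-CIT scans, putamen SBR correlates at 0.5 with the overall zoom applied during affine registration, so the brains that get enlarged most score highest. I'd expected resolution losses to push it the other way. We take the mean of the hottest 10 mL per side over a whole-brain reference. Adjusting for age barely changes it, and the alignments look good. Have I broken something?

Probably nothing is broken. My best bet is the fixed volume, assuming you select it in template space. Striatal volume grows only as roughly intracranial volume^0.4, so affine registration leaves small heads with oversized striata. Your 10 mL then samples closer to the peak and raises the mean, which can outweigh resolution losses.

To test it, select the hottest 10 mL × DET^0.6 per side, leaving the reference unchanged. DET is the volume enlargement factor, the absolute determinant of the native-to-template affine in millimeters. With 2 mm voxels, that is round(1250 × DET^0.6) voxels, and the masks must comfortably exceed the largest count. Check that smaller heads have larger DET, since many packages store the inverse. A large fall in the correlation points to the readout. Expect some to remain, as the exponent is approximate and may undercorrect the putamen.

If much persists, look at sex, because women tend to have smaller heads and higher SBR. Next consider attenuation and scatter, which depress central counts more in large heads, and camera radius. Check the slope within each sex and, if possible, with CT attenuation correction.

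Zoom accounts for a quarter of your variance, so removing it could narrow the normal SD by up to about 13%. Use the scaled volume, or keep the fixed one and regress SBR on DET, age and sex in your normals. Rederive your limits either way, as scaling lowers normal SBR by roughly 10% with an MNI template. Before adopting either, confirm that patient separation holds up, since reduced striatal uptake can itself alter the fitted zoom.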